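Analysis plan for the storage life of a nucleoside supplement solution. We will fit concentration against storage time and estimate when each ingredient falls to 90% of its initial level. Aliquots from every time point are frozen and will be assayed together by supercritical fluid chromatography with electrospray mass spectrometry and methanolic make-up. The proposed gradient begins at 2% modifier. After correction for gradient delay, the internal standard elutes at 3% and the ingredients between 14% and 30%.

Before assaying the aliquots, we will move the gradient start to 10%, a little below the first ingredient's requirement. At 3% modifier the effluent is mainly CO2, and a pulsing spray can make the standard's area fluctuate. Make-up solvent does not guarantee protection, and retention times would not reveal the fault. The resulting scatter could rival the 10% loss being estimated and leave the storage life poorly defined.

Because this adjustment has only limited support, we will verify it with six injections of spiked product at each start. We will compare relative standard deviations (RSDs) for standard areas, ingredient areas and ratios, expecting RSD(ratio) ≈ √(RSD(ingredient)² + RSD(standard)²) when errors are independent. The first ingredients must stay separated. A standard that fails to clear the solvent front, or makes ratios less precise than raw ingredient areas, will be exchanged for an isotope-labelled ingredient.

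Only then will we run the aliquots in random order, fit the degradation curves and report where each lower confidence limit crosses 90%.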